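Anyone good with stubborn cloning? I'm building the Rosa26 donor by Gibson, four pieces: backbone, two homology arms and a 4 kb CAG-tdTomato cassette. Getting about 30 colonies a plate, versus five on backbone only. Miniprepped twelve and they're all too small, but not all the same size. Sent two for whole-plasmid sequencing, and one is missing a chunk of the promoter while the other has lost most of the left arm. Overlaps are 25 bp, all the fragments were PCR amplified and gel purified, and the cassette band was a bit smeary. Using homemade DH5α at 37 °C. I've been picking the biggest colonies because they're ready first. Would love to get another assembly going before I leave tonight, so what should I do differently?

My best bet is that the smeary cassette PCR is feeding truncated pieces into the assembly. CAG is very GC-rich and amplifies badly, and tdTomato is a tandem repeat. Picking the biggest colonies then favors deletions, which often grow faster.

Tonight, cut the cassette out of its source plasmid with restriction enzymes instead. Its ends must still overlap the arms, so check the map. If they don't, bridge the junctions with oligos you have, or order arm primers with 30 to 40 bp overlaps and wait for those. If you must use PCR, use a high-fidelity polymerase with GC enhancer or 3 to 5% DMSO and about 25 cycles, and only proceed with a sharp band. Assemble about 0.05 pmol of each piece for an hour at 50 °C.

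The second suspect is recombination in the bacteria. Use NEB Stable or Stbl3 if you can borrow some, and grow at 30 °C either way. Allow 24 hours or more, then pick the small and medium colonies. Go back to your existing plates tonight as well and start a dozen of the small ones at 30 °C, since the right clone may already be there.

The missing left arm could also be mispriming or misassembly, as Rosa26 is GC-rich on that side. Run the purified arm on a gel to confirm a single full-length band, and check that each overlap is unique and outside very GC-rich sequence. Your two sequences should help here. Deletions between repeats suggest recombination, while breakpoints at a fragment end or a primer-like site suggest PCR or assembly.

Screen by a digest that checks both arms and the promoter, since colony PCR across CAG is unreliable, and sequence the whole plasmid again after the maxiprep. If this round fails, build it in two steps, joining the arms and backbone with a unique restriction site between the arms, then ligating in the cut cassette.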